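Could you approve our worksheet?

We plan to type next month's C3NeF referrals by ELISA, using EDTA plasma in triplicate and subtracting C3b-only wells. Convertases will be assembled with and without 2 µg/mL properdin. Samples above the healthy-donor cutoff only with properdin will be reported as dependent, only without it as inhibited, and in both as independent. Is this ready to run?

Your last rule equates "still detectable at one dose" with "unaffected". A cutoff cannot make that distinction, because a signal may be halved and remain comfortably positive, particularly when the dose is low.

Your properdin is below circulating levels, and the limited evidence is that most functionally inhibited antibodies stay positive there. They would go out as independent. Counting any decrease as inhibition would fail too, because independent antibodies also lose binding.

So the worksheet isn't ready for subtyping. From these plates, report the binding values with "subtype undetermined". To assign a type, request serum, mix it equally with normal serum, and measure convertase stabilization with and without Salp20 at 6.25 µg/mL of undiluted serum. Only activity in both conditions justifies "independent". Add a properdin titration to the ELISA as support, including zero and 0.5–4 µg/mL and preferably going higher.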